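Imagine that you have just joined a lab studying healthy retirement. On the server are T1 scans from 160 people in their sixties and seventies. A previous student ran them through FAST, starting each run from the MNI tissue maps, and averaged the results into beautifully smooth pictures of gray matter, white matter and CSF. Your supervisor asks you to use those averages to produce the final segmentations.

You should rebuild them, because smoothness tells you nothing about a mistake that everyone shares. Merely starting from MNI priors can bias FAST, and part of that bias lives on in the average. So segment without priors, make one template per decade, and average each tissue's warped partial volume maps there. Give those back to FAST using `-A`, with the transform in `-a`, and add `-P` so that they guide both the start and the finish. At these ages the support is mostly indirect, so check some held-out scans against hand labels.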